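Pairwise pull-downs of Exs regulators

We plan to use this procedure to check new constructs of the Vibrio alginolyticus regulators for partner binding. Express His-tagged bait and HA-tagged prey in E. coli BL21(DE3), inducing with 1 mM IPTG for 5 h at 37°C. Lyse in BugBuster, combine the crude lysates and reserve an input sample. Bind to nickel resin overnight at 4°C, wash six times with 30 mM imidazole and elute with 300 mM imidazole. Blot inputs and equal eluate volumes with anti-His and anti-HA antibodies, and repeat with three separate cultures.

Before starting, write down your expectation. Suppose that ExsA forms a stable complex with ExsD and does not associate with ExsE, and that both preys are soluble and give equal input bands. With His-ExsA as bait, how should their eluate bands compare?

Let's start with what the anti-HA band measures: any tagged prey that stays with the resin through six washes and comes off in 300 mM imidazole. We want that to mean prey held by His-ExsA, so we should ask what we would see if ExsA bound nothing at all.

Prey could stick to the nickel directly, or aggregate on the beads overnight. To erase the contrast, though, ExsE would have to survive those washes about as well as a stably bound partner. The HA tag contains no histidines, both preys are soluble, and 30 mM imidazole removes most weak metal binding. Some E. coli proteins will persist, but they should be largely invisible to anti-HA. Without an interaction, we would expect a blank lane or a faint trace. Running each prey with empty-vector lysate would show that background for each new construct.

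Could we lose a real signal instead? AraC-family regulators such as ExsA can be poorly soluble after strong induction at 37°C, and the partners only meet after lysis. However, a western needs only nanograms of prey, so even modest recovery of folded bait should suffice. BugBuster is mild, overnight incubation gives ample time for exchange and binding, and the stable complex we are assuming should largely survive washing. Both pull-downs use the same bait, so low yield would weaken the signal without reversing the comparison, and the anti-His blot will reveal it.

We therefore write down a clear HA-ExsD band in the eluate and little or no HA-ExsE, with similar His-ExsA bands in both. Given equal prey inputs and comparable bait recovery, that difference reflects selective association of ExsD with ExsA, and the procedure is suitable as planned.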